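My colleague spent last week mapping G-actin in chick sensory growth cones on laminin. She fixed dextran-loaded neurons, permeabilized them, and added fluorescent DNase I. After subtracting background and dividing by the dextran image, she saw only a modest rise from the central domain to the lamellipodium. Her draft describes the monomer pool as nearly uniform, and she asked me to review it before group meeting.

Calling the pool nearly uniform could dismiss a real gradient. Her stain also marks filament pointed ends and mitochondria, and the latter crowd the center while displacing dextran. I recommended treating live sister cultures for 3–5 minutes with 1% Triton in an osmotically balanced, phalloidin- and taxol-stabilized buffer before rinsing and fixing. With staining and imaging unchanged, she should divide each domain's mean remaining DNase I signal by its fixed-first mean. Greater central retention would suggest she has underestimated lamellipodial enrichment. That pattern has only modest support, from Aplysia, so chick neurons need their own measurement.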